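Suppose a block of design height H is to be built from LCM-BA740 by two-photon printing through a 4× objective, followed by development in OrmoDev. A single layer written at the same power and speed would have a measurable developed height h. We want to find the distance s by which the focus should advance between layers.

The measurement h involves no joint between layers. Geometry predicts an overlap of h − s, suggesting that any s below h works. Yet development must also spare every joint, which h never tests. Usable spacing can be only about h/5, and wider stacks emerge short, deformed or absent, even with extra power.

The criterion must therefore come from stacks. Print blocks at your planned s, s/2, s/5 and s/10, develop them, and calculate R = measured height/H from side views. Choose the widest spacing with an intact block and R near one.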